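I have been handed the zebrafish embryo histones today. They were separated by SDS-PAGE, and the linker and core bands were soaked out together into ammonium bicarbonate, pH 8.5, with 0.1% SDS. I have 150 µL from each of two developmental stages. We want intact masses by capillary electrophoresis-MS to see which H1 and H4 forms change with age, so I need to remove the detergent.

Since these eluates are basic, I should precipitate with trichloroacetic acid (TCA), which retains H1. Acetone precipitation could erase the H1 signal and add +98 Da satellites that I might call developmental modifications. Chilling or hurrying would not reliably help.

Each tube gets 50 µL of 100% (w/v) TCA, making 25%, then 30 minutes on ice and 10 minutes at 10,000 × g at 4 °C. Only the acidified pellet meets cold acetone, in two brief washes, before I dry and redissolve it. The evidence is limited, so I will first compare processed and untouched histone standards.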